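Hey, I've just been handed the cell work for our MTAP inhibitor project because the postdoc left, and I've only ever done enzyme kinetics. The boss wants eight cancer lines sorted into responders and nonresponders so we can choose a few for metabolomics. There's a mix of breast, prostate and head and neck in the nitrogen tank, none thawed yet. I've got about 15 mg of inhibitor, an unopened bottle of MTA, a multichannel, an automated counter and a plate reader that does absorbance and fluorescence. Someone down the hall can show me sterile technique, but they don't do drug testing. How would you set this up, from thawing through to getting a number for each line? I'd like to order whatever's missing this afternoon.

I'd run a 12-day growth assay in 96-well plates, titrating inhibitor with and without MTA. Cells often tolerate MTAP inhibition unless MTA is supplied. Prostate lines in particular can look untouched at six days yet have nanomolar IC50s by day 12, so a short assay could missort them.

Today, order each line's recommended medium, one lot of serum, trypsin, PBS, DMSO, flasks, cryovials, tissue culture plates, reservoirs, crystal violet, methanol, acetic acid, a mycoplasma test and an MTAP antibody.

1. Thaw two or three lines at a time. Test for mycoplasma, freeze spares and passage twice. Blot for MTAP, and set aside deleted lines such as MCF7, which lack the target.
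2. Seed 250 to 4,000 cells per well in a trial plate, and choose densities that stay below 80% confluence between splits.
3. Make 10 mM inhibitor and 50 mM MTA stocks in DMSO, solubility permitting, and freeze aliquots. A few milligrams of inhibitor is plenty.
4. Seed duplicate plates in 100 µL, filling the edge wells with PBS. The next day, fix a spare plate as your day 0 baseline.
5. Treat triplicate wells with nine fourfold dilutions from 10 µM, at 0, 10 and 20 µM MTA. Include vehicle, MTA alone and cell-free blanks, keeping DMSO equal and at most 0.2%. Replace the medium and compounds every 48 hours.
6. On days 4, 8 and 12, fix one plate in methanol, stain with 0.1% crystal violet for 20 minutes, wash, dry, dissolve in 10% acetic acid and read at 590 nm. Split its twin into two fresh plates, using the same ratio for every well.
7. Subtract blanks, correct for splits and subtract day 0. Express growth relative to the matching MTA control, and fit your usual four-parameter curve. Run three independent experiments, reporting each IC50 with its day and MTA concentration.

Rank lines by day 12 growth inhibition at 1 µM plus 20 µM MTA, since some won't give an IC50. I'd call over 50% a responder and under 20% throughout a nonresponder, and take MTAP-positive lines from both extremes for metabolomics. Timing may differ between lines, so extend any whose curve is still shifting.

Serum can degrade MTA through its own MTAP activity, so heat-inactivate it throughout. If nothing responds, try a 14 day colony assay. FaDu, if you have it, is a good candidate positive control, but its quick response won't tell you that the others have had long enough.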